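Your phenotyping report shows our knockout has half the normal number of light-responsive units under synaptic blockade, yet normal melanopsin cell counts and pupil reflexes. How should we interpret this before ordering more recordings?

My best bet is that the cells are present but some respond too weakly to pass the detection criterion. The findings are compatible, because cell counts say little about phototransduction, and the pupil reflex needs relatively few M1 cells, which also receive rod and cone input. Brief steps under blockade probably detect mostly M1 cells, so the weaker types may be largely untested.

Before calling it a phenotype, though, exclude poorer recording yield. Compare total units, spike amplitudes, retinal location and dark adaptation between genotypes, treating each mouse as one sample. If all units are halved, suspect tissue health or array contact. If the deficit follows recording day, you need interleaved littermates.

If yield is comparable, examine the existing responses. Longer latencies and lower firing rates throughout suggest reduced sensitivity, especially if a longer analysis window recovers units. Normal strong responders with the weak ones missing suggest a subtype effect. Check baseline firing too, since a higher baseline can hide a response.

I would order more recordings only if the deficit survives that reanalysis. Start with about five mice per genotype, using 60 s steps of 480 nm light from 10^11 to 10^15 photons/cm²/s. Counts that converge in bright light indicate reduced sensitivity, while a persistent gap calls for patching labeled cells. To cover weaker types, also compare cone-matched, rod-saturating steps of high and low melanopsin excitation before blockers, counting units that fire more late in the high step without a matching onset increase. This may not work everywhere, so check it against melanopsin-null retina. Meanwhile, report your result as fewer detectable intrinsic responses.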